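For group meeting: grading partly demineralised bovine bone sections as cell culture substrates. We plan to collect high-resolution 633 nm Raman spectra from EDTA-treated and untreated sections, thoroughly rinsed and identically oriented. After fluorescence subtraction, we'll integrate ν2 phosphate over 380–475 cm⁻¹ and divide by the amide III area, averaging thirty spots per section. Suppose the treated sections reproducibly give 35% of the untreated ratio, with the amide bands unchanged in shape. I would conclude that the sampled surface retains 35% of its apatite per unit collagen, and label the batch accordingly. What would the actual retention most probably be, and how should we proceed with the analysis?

The usual reading is that ν2 phosphate over amide III tracks mineral per collagen. That would make 35% correct. What could make a reproducible ratio wrong?

Is it orientation? The sections are aligned identically, and this band pair is fairly insensitive to it. Residual EDTA? Thorough rinsing makes that unlikely. Damaged collagen? The unchanged amide shapes argue against it. Thirty spots should also handle ordinary patchiness.

Would the ratio reach zero if all the mineral were gone? I doubt it. The apatite ν2 components lie near 430 and 450 cm⁻¹. This window extends down to 380 and takes in weak organic matrix scattering around 390 to 400. That is real Raman signal, so fluorescence subtraction will not reliably remove it. In intact bone it is a minor shoulder. After EDTA it stays while phosphate falls. Dividing by amide III turns it into a constant offset, which inflates apparent retention.

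How much could that matter? Suppose matrix supplies a tenth of the untreated window area. Retention is then 0.25 divided by 0.90, or about 28%. If it supplies a fifth, retention is about 19%. Those shares are only illustrations, but even a modest one changes the label. I am fairly sure of the direction and much less sure of the size.

Can the offset be measured? Yes, I would fully demineralise a few matched sections, confirm that the sharp apatite peak near 960 cm⁻¹ is gone, and process their spectra identically. Their ratio gives the zero for mineral. Narrowing the window would help, but could leave some overlap.

I expect true surface retention to be below 35%, perhaps substantially. Subtract the fully demineralised ratio from both the treated and untreated ratios, divide the first result by the second, and label the batch with that value.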